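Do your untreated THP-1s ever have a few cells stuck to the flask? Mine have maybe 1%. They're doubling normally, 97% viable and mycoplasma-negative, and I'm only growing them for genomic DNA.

A few stuck cells are entirely normal in untreated THP-1 cultures. They're monocytic, and a small fraction will settle and attach to plastic. At 1%, with normal doubling, 97% viability and a negative mycoplasma test, there's nothing to fix, and it won't affect your genomic DNA.

Just collect the suspension and leave the attached cells behind. Spin at about 300 g for 5 minutes, wash once in PBS, and extract. Around 2 million cells typically gives 10 µg or so, and most miniprep columns take up to 5 million. It's worth freezing a spare dry pellet at the same time.

If you're keeping the culture going, carry on splitting before it reaches about a million per mL. I'd only thaw a new vial if the attached fraction kept climbing, with lots of flattened cells and slower growth.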